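How can a brain scan pass a motion check and still be compromised? I read that average movement is often computed after corrupted frames are removed. The worst movements never enter it, although connectivity may still depend on the frames lost. A summary of survivors can conceal the very disturbance it should reveal.

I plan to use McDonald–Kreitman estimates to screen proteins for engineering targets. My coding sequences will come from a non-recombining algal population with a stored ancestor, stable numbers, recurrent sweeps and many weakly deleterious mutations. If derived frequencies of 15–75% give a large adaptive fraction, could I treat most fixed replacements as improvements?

I too would be summarising survivors, and a filter that removes the extremes can erase evidence of what caused them. My deleted frames are variants above 75%, including deleterious ones swept upward with a beneficial neighbour. Such passengers also fix. My ratio would miss them and tend to exaggerate adaptation, sending me after useless replacements.

Corrupted frames should stay out of the connectivity estimate, but my excluded variants may belong back in. I will compare non-synonymous/synonymous ratios below 15% and at 15–75%, resampling whole sequences. If the former is clearly greater, hitchhiking is likely, and I will use every unfixed variant at 15% or more. I will keep the ceiling if clonal interference dominates, and consider asymptotic extrapolation if background selection does. Both windows and their counts will go into my notes before I choose targets.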